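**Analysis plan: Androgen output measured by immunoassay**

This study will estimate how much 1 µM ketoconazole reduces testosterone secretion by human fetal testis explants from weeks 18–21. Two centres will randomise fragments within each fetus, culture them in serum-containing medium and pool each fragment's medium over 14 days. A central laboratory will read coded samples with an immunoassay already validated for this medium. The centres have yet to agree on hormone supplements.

The primary comparison will use medium without hCG or LH, because hCG can mask suppression in the tissue itself, whichever instrument reads the samples. Basal output should suffice at these ages. A separate arm receiving 1 IU/mL hCG will test responsiveness only. We will report percentage suppression as 100 × (1 − ketoconazole value/same-fetus vehicle mean), with tests paired by fetus. Because evidence is limited and mixed across laboratories, each centre must verify suppression locally. Wider use of hCG will require a pilot, with and without it, showing that suppression persists.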